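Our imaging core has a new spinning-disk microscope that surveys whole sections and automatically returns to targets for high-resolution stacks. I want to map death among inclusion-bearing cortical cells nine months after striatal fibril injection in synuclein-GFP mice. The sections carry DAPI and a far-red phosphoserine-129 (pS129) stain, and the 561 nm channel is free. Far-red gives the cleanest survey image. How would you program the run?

Run the survey at 488 nm and trigger on GFP. A far-red trigger would skip the small population of inclusions without pS129, which frequently belong to pyknotic cells. Reanalysis cannot recover stacks that were never acquired.

1. Tune the detector on unseeded reporter sections until it ignores uniform cell bodies and synaptic dots. Allow bright, compact objects, including flame shapes.
2. Fill the free channel with GFAP, NeuN or Iba1 on consecutive sections.
3. Acquire four-color stacks at every target, or at a random sample.
4. Link each somatic inclusion to its nucleus through the stack. Grade pyknosis with far-red hidden, then add pS129 status and identity, retaining unlabeled cells.
5. Export each animal's pyknotic share of all GFP-selected hosts, with breakdowns by phosphorylation and identity.
6. Verify antibody-negative targets on additional sections using anti-GFP, ubiquitin and cleaved caspase-3.

Map astrocytes separately. They greatly outlive inclusion-bearing neurons, so regions rich in them can appear spared. Expectations about their abundance come from cortical injections in a single line, so check your mix in a short pilot run.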